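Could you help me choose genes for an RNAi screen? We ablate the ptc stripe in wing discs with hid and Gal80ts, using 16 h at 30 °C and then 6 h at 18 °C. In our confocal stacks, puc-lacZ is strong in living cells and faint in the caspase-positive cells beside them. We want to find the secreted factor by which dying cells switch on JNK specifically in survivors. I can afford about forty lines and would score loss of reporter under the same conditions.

Before ordering lines, check the pattern on which the screen depends, because your schedule can create it. Cells far into apoptosis lose puc-lacZ signal, probably through the death process itself. After a long pulse plus recovery, survivors look uniquely responsive even when dying cells also activated JNK. A knockdown that merely changed the pace of death could then look like a signaling hit.

1. Repeat the ablation with a short pulse. Rear at 18 °C, shift to 30 °C for 6 h, and recover at 18 °C for 6 h before dissecting. Accept the weaker ablation. I would expect reporter in dying cells as well as survivors.
2. Collect discs at the end of the pulse, plus identically shifted discs lacking hid. Expect the former to show active caspase with little reporter induction, since the reporter takes hours longer to appear. Immediate dissection is therefore unsuitable for the screen.
3. Tune the schedule. Where caspase is active and reporter remains at baseline, add recovery time first. Where death is extensive and only survivors stain, reduce the pulse. If screening requires a new driver, tissue or reporter, compare recoveries of 0, 6, 12 and 24 h.
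4. Label the ptc domain with GFP, which lasts through recovery, and record GFP and caspase status separately. Your positive survivors may lie inside the domain, having expressed Hid themselves. Their response would not require any secreted factor.
5. Decide what to screen. Induction outside the GFP domain would give you better grounds for testing secreted candidates. Induction confined to the domain leaves signaling between cells unproven.

The suggested hours have only qualitative support, and the contributions of pulse length, cooling and total time are unresolved, so settle them in your own pilot. Phospho-JNK may need different timing. If you later block death with p35, those cells should retain the reporter.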